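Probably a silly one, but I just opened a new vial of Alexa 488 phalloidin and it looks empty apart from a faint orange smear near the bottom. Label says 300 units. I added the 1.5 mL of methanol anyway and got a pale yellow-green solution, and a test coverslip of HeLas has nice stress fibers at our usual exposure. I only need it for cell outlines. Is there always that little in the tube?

Yes, that's normal. A 300 unit vial holds only about 10 nmol of conjugate, which is a little over ten micrograms, so it dries down to a barely visible film. The yellow-green solution and good stress fibers tell you it dissolved and is working.

Your stock is now 200 units/mL, or about 6.6 µM. The standard dilution is 1:40, which is 5 µL in 200 µL of PBS per coverslip, for 20 to 30 minutes at room temperature. For cell outlines, 1:100 to 1:200 is usually plenty, and you can add it along with your secondary antibody or DAPI. Stick with formaldehyde fixation, since methanol fixation spoils phalloidin binding.

Keep the stock at -20 °C in the dark, where it should last about a year. Methanol evaporates readily, so close the cap promptly and use screw-cap tubes with O-rings if you aliquot it.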